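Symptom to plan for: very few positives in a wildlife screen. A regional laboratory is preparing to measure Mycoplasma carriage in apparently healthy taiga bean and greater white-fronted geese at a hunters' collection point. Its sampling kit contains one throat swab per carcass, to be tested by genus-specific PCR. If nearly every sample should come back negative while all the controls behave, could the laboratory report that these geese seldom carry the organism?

Diagnosis: No. Nearly blank throat results are expected in these geese even when most are carriers. Cloacal swabs detect the organism readily, and throat swabs miss almost all of the same birds, presumably because goose mycoplasmas reside mainly in the cloaca and reproductive tract. Good controls show that the assay works, but say nothing about whether the right site was sampled.

Remedy: Collect a cloacal swab from each carcass and screen it with the genus-specific 16S rRNA PCR, keeping the usual controls. One swab will do, as the throat seldom contributes an additional carrier. Express the positive fraction as detected carriage, and do not use throat-only negatives as evidence that birds are clear.

When adapting the kit: Greylags, other species, live birds, and new regions or seasons could give a different pattern. Start those surveys with both swabs from 15–20 birds and tally the single-site positives. Go over to cloacal sampling alone if it finds carriers and the throat adds few or none, and keep both otherwise.

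For this collection point, rewrite the kit instructions to specify the cloaca before sampling begins.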